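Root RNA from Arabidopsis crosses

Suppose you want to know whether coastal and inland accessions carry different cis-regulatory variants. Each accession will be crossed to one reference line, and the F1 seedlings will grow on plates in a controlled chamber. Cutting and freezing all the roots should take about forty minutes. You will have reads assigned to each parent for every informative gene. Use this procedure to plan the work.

Decide the plate arrangement before sowing. Giving each origin its own shelf and clearing one shelf at a time looks harmless, because the reference allele serves as an internal standard. However, that standard corrects only for things that change both alleles by the same factor. In field maize, hybrid leaves show order-related ratio changes at hundreds of genes across roughly 90 minutes, although most genes show none detectably. It is not established whether this extends to roots, chambers, Arabidopsis or quicker harvests, so these steps include a check.

1. Stand each coastal plate next to an inland plate, and randomise the pairs within shelf blocks. This gives the two origins comparable surroundings.
2. Cut roots in shelf order, so that both origins are spread through the session. Later calculations cannot reliably replace this step or the previous one.
3. Enter each plate's position, harvest rank, time and operator on the sample sheet, because these are hard to reconstruct.
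4. Do the standard filtering for reference bias. It deals with alignment artefacts, so do not count on it to remove a harvest trend.
5. Chart origin against rank and position. Adjustment depends on the origins overlapping in both.
6. For every gene, regress log2(accession reads/reference-line reads) on origin, block, operator, and rank, rank squared and rank cubed within operator. Add design covariates such as source latitude. Weight each value by the precision expected at its depth, because low counts are less informative.
7. Test the rank terms together, and list how many genes respond to rank next to how many differ by origin. This shows whether a trend is detectable in your chamber, subject to the test's power.

Report an adjusted difference from mixed shelves as evidence of cis divergence in roots under these growth conditions. If the origins were cut consecutively, record the comparison as confounded and sow again.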